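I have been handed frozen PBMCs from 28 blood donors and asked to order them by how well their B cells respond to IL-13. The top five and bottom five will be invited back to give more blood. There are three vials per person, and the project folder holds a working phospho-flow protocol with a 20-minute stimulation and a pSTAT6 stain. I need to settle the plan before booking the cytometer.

A quick pSTAT6 ranking could put poor responders in my top five. People express different amounts of IL-13Rα1-LOR1a, a short-tailed receptor isoform that still supports STAT6 phosphorylation but opposes the full-length receptor's induction of genes. Surface staining sees both forms, so that won't help me. I need to measure something the cells do later.

I'll isolate B cells by negative selection, culture them with and without 20 ng/mL IL-13, and stain for viability, CD19 and CD23 at 24 hours. My score will be the CD23-positive percentage of live B cells with cytokine minus that in the untreated well. Fresh cells won't do as a baseline, since their CD23 varies and drops quickly in culture. A small pilot should tell me whether the dose saturates the readout.

I'll still fix an aliquot at 30 minutes for pSTAT6, as supporting information. The donor evidence for this mismatch is thin, so I'll plot the two readouts together to see it for myself. Before anyone is invited back, I'll repeat the extremes from another vial.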